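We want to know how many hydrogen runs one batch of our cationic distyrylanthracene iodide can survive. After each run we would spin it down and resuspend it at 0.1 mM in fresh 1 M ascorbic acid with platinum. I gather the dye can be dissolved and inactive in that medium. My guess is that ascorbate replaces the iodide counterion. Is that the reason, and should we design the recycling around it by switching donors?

Counterion exchange is possible but has not been shown, so don't switch donors on that basis. Simple dilution could also explain it. What is certain is that this dye, at that concentration in your donor, is dissolved and makes no detectable hydrogen, while adding 25 mM NaI produces active aggregates.

Dissolved dye will not pellet, so iodide-free medium could make washing losses look like degradation. Check glow and scattering after each resuspension, and avoid annealing. Put 25 µL of 1 M NaI per mL of final mixture into the first run, every wash and every refill.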